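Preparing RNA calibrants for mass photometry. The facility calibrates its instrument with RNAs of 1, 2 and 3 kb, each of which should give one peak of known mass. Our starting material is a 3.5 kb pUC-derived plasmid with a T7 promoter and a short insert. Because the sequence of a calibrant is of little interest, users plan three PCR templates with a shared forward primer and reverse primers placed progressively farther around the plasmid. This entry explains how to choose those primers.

1. Place every reverse primer so that transcription ends before the replication origin. A pUC-type origin can stop about half of the T7 polymerases entering it, although maps show no terminator there. Simply walking primers around the backbone can therefore give two peaks per calibrant. PCR copies the stop along with everything else.
2. Measure from the transcription start to the origin's near edge, following the direction of transcription. This is the longest calibrant you should make from the plasmid.
3. For longer calibrants, clone enough DNA ahead of the origin to cover the difference, or amplify origin-free DNA with a T7-tailed forward primer. Either route supplies length without crossing the stop.
4. Verify that each template has only one T7 promoter, since a second would start another RNA.
5. Examine a small, DNase-treated reaction on a denaturing gel before assigning masses, because new DNA can carry its own stops.

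The exact stopping site is unknown, and its strength may vary with conditions. Test separately any template that reads the origin in the opposite direction.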